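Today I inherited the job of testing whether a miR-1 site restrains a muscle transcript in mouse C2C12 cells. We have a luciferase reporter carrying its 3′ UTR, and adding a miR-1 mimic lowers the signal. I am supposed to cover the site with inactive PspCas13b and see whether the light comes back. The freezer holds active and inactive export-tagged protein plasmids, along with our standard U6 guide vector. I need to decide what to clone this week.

Most people would drop a spacer into the U6 vector and trust the export tag. But that tag is on the protein, and U6 guides remain largely in the nucleus regardless. My complex has to compete with a miRNA in the cytoplasm. If little guide gets there, I could see no rescue and wrongly dismiss the site.

So my priority is a guide that gets capped and exported, which means building a U1 cassette. I will begin with about 400 bp of human U1 snRNA promoter and make the first transcribed base adenosine, since guanosine works less well and pyrimidines scatter initiation. Next comes a 30-nucleotide spacer covering the site, then the direct repeat. Stretching the spacer to 50 would probably hurt.

The guide replaces the entire snRNA body. I want neither stem-loop 4 nor the Sm site, which would send the RNA back into the nucleus. Behind the guide I will retain the roughly ten native downstream nucleotides and the U1 3′ box. The box handles end processing, so I need no polymerase III terminator or polyadenylation signal. A few extra bases on the transcript's tail seem harmless.

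Our protein plasmids will do, once I confirm that they carry no nuclear localisation signal. I will validate the spacer by knockdown with the active enzyme before moving to the inactive one. Then I will run that spacer from both U1 and U6, with and without mimic, giving each cassette its own non-targeting control.

I should also look at the guide by RNA FISH, with Cas13 present, because unbound U1 guides appear unstable. That check matters, as export has only been visualised with CasRx. The method rests on transient transfection of human lines, so I must establish the benefit in mouse cells myself. Protection against endogenous miR-1 would be a separate, untested step.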